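In a hard-to-fold, disulphide-rich enzyme secreted in E. coli, preparations of the same protein made with different codon usage or expression temperatures can differ severalfold in apparent kcat, even after purification on an active-site affinity resin. If you express each variant under its best conditions and trust purification to equalise quality, you may credit a mutation with a difference that arose in production.

This occurs with bovine enterokinase light chain quantified by A280, though its reproducibility between independent preparations isn't established. For this enzyme, genes without codon optimisation often give higher apparent kcat after expression at 30 °C than at 37 °C, but the direction depends on the variant and gene version. Km often moves with kcat, so kcat/Km tends to shift less. Neither size nor direction should be assumed for other enzymes, especially those that fold readily or are made in another host.

One possible explanation is that expression conditions change the fraction of fully functional protein. Another is ordinary batch variation, magnified by fits that separate kcat and Km poorly. Either way, a kcat based on total protein depends on the active fraction, and binding a resin does not guarantee full activity after elution.

For similar enzymes, put the parent and variants in one coding background by default, and use the same expression temperature, host, induction and purification. This removes a confound, but even matched variant-to-parent kcat ratios can reverse between conditions. For important claims, judge differences against the spread of independent preparations, compare kcat/Km, and repeat the pair under a second condition. Where possible, calculate kcat from titrated active sites, which corrects for inactive protein but not for Km shifts or poor fits.

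Before resynthesising a panel or discarding unmatched data, purify the parent at least twice per condition and compare low-substrate specific activity and fitted constants on one plate. If conditions differ more than replicates, match conditions. If replicates scatter widely, improve preparation and quantification. If only kcat and Km move, in step, report kcat/Km. Regardless, confirm key variants under matched conditions.

Using each construct's best condition is right when the goal is total activity per litre. When the goal is to attribute a kinetic difference to a mutation in such an enzyme, match conditions and replicate the preparations first.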